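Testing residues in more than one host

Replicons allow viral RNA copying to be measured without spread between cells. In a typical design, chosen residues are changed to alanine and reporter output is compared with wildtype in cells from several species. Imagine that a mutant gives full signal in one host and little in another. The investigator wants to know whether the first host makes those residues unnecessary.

Reporter output cannot settle this, because it does not show which genome replicated. For one chikungunya double-alanine replicon, and possibly others, normal signal in mosquito cells can conceal replacement by wildtype within three days.

Extract RNA from the signal-producing cells at 48 to 72 hours, amplify across the mutation by RT-PCR, and inspect Sanger traces for wildtype peaks. Run the input transcript and a reaction without reverse transcriptase as controls. Call the residues dispensable only when the RNA remains mutant, clearly exceeds polymerase-dead levels and carries no compensatory coding changes.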